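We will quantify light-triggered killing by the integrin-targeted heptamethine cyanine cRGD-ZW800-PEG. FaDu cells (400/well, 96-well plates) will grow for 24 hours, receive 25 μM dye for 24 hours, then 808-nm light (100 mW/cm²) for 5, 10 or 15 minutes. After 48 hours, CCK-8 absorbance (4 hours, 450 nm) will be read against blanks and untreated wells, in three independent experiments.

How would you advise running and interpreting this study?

Comparison with untreated wells combines the effect of irradiation with anything the dye does in the dark. Could that dark effect be appreciable? A PEGylated zwitterionic dye may be fairly benign, but 25 μM for 24 hours is a substantial exposure, and micromolar cRGD can block integrin-mediated attachment. With only 400 cells seeded, detachment or slowed division would lower the CCK-8 signal days later and look like killing. The three light doses would reveal a trend, but all share the same dye exposure, so they cannot reliably establish that baseline.

Add dye-only wells kept dark and light-only wells to every experiment, matching washes and time outside the incubator. Replace the dye-containing medium before irradiation, and inspect attachment. Calculate light-dependent loss as one minus the ratio of blank-corrected dye-plus-light to dye-only absorbance, checking that light alone has no effect. If dye alone substantially lowers the signal, reduce its concentration. Attribute only the loss beyond these controls to photoactivation.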